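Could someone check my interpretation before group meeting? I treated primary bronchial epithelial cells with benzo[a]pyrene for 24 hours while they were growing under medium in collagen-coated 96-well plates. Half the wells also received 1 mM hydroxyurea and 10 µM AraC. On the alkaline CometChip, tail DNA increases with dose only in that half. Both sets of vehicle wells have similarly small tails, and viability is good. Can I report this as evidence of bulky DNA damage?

Such data arise when cells cut lesions out of their DNA while hydroxyurea and AraC prevent them from filling the gaps. The unfinished repairs accumulate as strand breaks and produce tails. Without inhibitors the gaps close quickly, so benzo[a]pyrene can look negative.

Your concentrations become a concern in bronchial cultures differentiated at the air-liquid interface. There they raise damage in vehicle controls, and you would titrate downward around 0.25 mM hydroxyurea and 2.5 µM AraC. Your cells, however, are submerged monolayers, which tolerate the standard recipe. The agreement between your two sets of vehicle wells confirms that, so you have no reason to repeat the work at a lower strength.

Analyze it as usual. Take the median percent tail DNA for each well, and compare treated wells with the vehicle from the same inhibitor arm across independent experiments. Report a response that depends on repair trapping and is consistent with excision of bulky adducts. The assay does not tell you which adduct formed.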